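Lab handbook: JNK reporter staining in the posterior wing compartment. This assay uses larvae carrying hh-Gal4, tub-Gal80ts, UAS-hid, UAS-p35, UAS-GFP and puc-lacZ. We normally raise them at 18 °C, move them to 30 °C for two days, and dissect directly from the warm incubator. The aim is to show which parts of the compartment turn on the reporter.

Keep the two-day induction. Long pulses mislead when cells advance far into apoptosis and lose the reporter, leaving only survivors labeled. That situation calls for about 6 h of induction and 6 h of recovery. This stock expresses p35, however, so its cells remain undead and retain the reporter.

1. Shift a control lacking hid alongside the experimental vials, because normal puc expression and warming contribute to the baseline.
2. Dissect when the two days end. The reporter needs only hours to appear, so no recovery is required.
3. Fix and stain both groups together for beta-galactosidase, and image them at the same settings so that intensities are comparable.
4. Outline the compartment with GFP. Cleaved caspase staining is unsuitable as a boundary marker, and undead cells can stain without dying.
5. Map the signal above control levels as usual. There is no reason here to attribute dim regions to late apoptosis. Remember that positive cells within the compartment may be responding to their own Hid.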